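A densely sampled decline in photosynthesis looks like excellent evidence of chilling injury. But in cold, bright conditions, frequent measuring pulses can apparently depress a plant's performance themselves, perhaps because repair cannot keep up. Plants measured only before dawn provide the comparison needed to tell.

Immature mouse eggs given extra chromosomes can likewise stall under fluorescence imaging more often than filmed controls, possibly because the added labelled material invites light damage. Further filming would just reproduce the gap. In each case, observation may combine with another stress, and more data of the same kind cannot separate them.

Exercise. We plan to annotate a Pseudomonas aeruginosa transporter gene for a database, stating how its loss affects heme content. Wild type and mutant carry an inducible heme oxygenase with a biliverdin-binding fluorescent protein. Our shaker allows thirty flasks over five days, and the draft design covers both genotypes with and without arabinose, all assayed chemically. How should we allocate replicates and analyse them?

Solution. Before counting flasks, note that no group escapes a probe that removes the substance being measured. If the genotypes respond unequally to it, replication narrows the interval around the wrong value. The sensor stands where the pulses and filming stood, and the deletion is the second stress.

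A lamp can be switched off, but uninduced cells still make some oxygenase. This may explain why a mutant can show a deficit at both inducer settings, yet a surplus without the sensor. The frequency of such reversals is unknown, and one would make the annotation say the opposite of the truth.

Since uninduced cultures are no substitute for sensor-free ones, add an empty-vector version of each genotype. Run all six groups on each of the five days, from independent starters, with matched medium, heme supply and harvest. For each condition, calculate R as mutant heme divided by wild-type heme, both per unit biomass. Estimate log(R with sensor) − log(R without sensor), with a confidence interval from the biological replicates. A clear departure from zero means that the construct affects the comparison. Annotate the gene from the empty-vector R.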